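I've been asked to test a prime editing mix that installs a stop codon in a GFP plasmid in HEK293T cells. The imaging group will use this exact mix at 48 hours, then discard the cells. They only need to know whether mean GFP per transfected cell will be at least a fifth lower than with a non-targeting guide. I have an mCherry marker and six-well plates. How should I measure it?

That comparison lumps the intended action together with its delivery, which can earn false credit. I remember that sugar used to induce a replacement gene can rescue a bacterial mutant by itself. Likewise, a nickase sent to GFP can lower the protein without editing or changing mRNA. To claim an efficiency, I'd need sequencing and the same pegRNA with a nickase lacking reverse transcriptase.

But nobody wants an efficiency. Some dimming may well come from targeting alone, and it counts just as much toward their requirement. I'll transfect both mixes on three occasions, gate on mCherry at 48 hours, and compare mean GFP. If the ratio is reliably 0.8 or less, I'll tell them that the mix dims the cells enough.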